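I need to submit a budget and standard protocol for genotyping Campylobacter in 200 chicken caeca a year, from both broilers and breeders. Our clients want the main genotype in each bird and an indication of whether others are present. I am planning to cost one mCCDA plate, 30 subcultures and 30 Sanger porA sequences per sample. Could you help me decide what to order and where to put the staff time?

Each Sanger result comes from a colony that first grew and was then chosen. In mixed caeca, 30 such colonies often omit abundant types present on the plate, and can all belong to a type with only a fifth of direct reads. Your 6,000 sequences could thus answer both client questions wrongly.

Base the protocol on direct deep sequencing of the porA short variable region. Bead-beat the contents, dilute the DNA 1:10 and amplify in triplicate with a high-fidelity polymerase. That requires 200 extractions, 600 PCRs and 200 libraries, plus controls and repeats.

Allow analyst time to remove chimeras, sequences with stop codons and variants with ten or fewer reads overall, and to equalise depth.

Price culture separately. Clients wanting to know what grows need a plate, with all its growth harvested for another extraction, triplicate PCR and library. Pick any requested isolates before harvesting.

Move most of the subculturing and Sanger money into direct sequencing and analysis, and submit that as your standard service.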